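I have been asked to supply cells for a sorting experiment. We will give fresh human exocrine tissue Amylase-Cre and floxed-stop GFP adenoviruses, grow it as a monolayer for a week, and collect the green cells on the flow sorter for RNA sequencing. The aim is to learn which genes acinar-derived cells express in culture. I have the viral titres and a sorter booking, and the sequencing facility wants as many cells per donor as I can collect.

My yield is settled long before the sort, by how many cells make Cre while their Amylase promoter still works. If I infect at 37°C, they will be turning duct-like and silencing it during delivery. At 4°C they hold their identity and adenovirus still transduces them, so I can afford a long exposure.

I will therefore put the washed clusters into chilled, serum-free Advanced RPMI on the day of isolation, add 100 infectious units of each virus per cell, and leave them in the refrigerator until morning. After washing off free virus, I will plate them with 5% fetal bovine serum at 37°C. Running them through the cytometer straight from the cold would tell me nothing, so my first yield check will be around warm day five.

I will budget for no more than about 30% green cells before sorting losses. That estimate has little evidence behind it, so my first donor also gets a warm overnight arm. Reporter-only cells will help set the gate, and I will stain an early aliquot for acinar specificity.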